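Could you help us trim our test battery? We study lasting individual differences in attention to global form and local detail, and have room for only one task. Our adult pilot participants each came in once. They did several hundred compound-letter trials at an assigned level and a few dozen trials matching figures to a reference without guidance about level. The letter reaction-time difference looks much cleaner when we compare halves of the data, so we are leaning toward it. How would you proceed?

I would make matching your first choice. Assigned-level bias usually retests around 0.3-0.4 however well its halves agree, probably because both capture the participant's condition that day. Unguided matching may reach 0.6-0.7. Its weak split-half comes from too few trials to set a trustworthy limit, corrected or otherwise. The reaction-time version has had little testing, though, so verify it with this plan.

First, mix about 32 free-choice trials with 32 that have one correct match, showing the reference briefly.

Second, average the free choices, coding global as +1 and local as −1. For the other trials, subtract median correct global reaction time from median correct local reaction time.

Third, give both tasks twice, a week apart, and bootstrap participants for split-half and retest intervals.

Fourth, convert each split-half h to reliability with 2h/(1+h). Divide retest by √(reliability₁ × reliability₂) to estimate how stable the underlying bias is.

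Finally, decide on the retest evidence. Strong halves with weak retest point to temporary states. Weak halves with equal or better retest call for more trials.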